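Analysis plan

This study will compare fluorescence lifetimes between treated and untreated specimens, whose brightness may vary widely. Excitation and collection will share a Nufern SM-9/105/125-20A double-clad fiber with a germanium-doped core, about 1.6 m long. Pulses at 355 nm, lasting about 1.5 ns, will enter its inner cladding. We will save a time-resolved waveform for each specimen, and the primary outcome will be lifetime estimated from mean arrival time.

Each waveform will be cut at the valley before the specimen's pulse, preserving that pulse's full rise and decay. This fiber's background overlaps sample emission spectrally but reaches the detector sooner. Including it would shorten lifetimes most in faint specimens, mimicking a treatment effect.

To verify the cut on our probe, we will record saline and the faintest specimen in all channels at study power, requiring an unsaturated blank that reaches baseline before specimen light appears. Groups will then be compared on the retained pulse's mean time minus the transit-inclusive instrument response's mean time.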